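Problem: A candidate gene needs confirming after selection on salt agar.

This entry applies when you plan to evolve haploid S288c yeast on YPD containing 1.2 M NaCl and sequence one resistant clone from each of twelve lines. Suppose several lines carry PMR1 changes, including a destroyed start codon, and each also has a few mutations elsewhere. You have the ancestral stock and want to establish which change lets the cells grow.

The usual approach is to delete PMR1 and look for resistance, but this rejects a correct candidate. On these plates the deletion is more sensitive than wild type, although evolved start-loss and missense alleles confer resistance. The difference may stem from protein or regulatory sequence left in the evolved alleles, or from the deletion disturbing a nearby gene.

Procedure:

1. Select several of the evolved alleles, covering the start loss and a missense change if you have one.

2. Recreate each exactly, at its normal chromosomal position, in a separate copy of the ancestor. Verify the sequence.

3. Match any selectable marker with an identical insertion in the wild-type control.

4. Bring the ancestor, reconstructions, evolved clones and deletion to the same cell density and prepare tenfold serial dilutions.

5. Spot them side by side on plain YPD, which reveals general growth defects, and on YPD with 1.2 M NaCl. Do not swap in lithium plates or an ENA1 reporter. The deletion shares both lithium resistance and raised reporter expression with the evolved alleles, so those assays conceal the reversal.

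6. Compare each reconstruction with its own evolved clone on the salt plate.

If a reconstruction grows less well than its clone, one way forward is to cross that clone to an unevolved strain and score tetrads on salt. A mainly 2:2 pattern points to a single locus. Combine equal cell amounts of at least 18 resistant spore clones, do the same for at least 18 sensitive ones, and sequence the two pools separately. Look for variants nearing 100% of reads in the first and 0% in the second. These mark a single causal change and anything tightly linked to it, while unlinked passengers remain around 50%.

If a reconstruction matches its clone, record that allele as sufficient and keep PMR1 as the answer, even with a salt-sensitive deletion on the same plate.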